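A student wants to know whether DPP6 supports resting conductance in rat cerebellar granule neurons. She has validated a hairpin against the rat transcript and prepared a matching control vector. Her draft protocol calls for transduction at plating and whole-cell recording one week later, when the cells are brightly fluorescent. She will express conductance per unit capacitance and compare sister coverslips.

Find when the rat cultures stabilise electrically, and record then.

1. Why might one week mislead her? Mouse granule neurons keep maturing until about two weeks, when DPP6 knockdown changes conductance much more. Rat neurons may behave similarly.

2. Would sister coverslips and normalisation protect her? No, because neither recovers an effect that has not developed.

3. How should she choose her dates? The mouse window, days 14–18, is thinly supported and may not transfer. She should pilot both groups around days 10, 14 and 18, extending until controls fire repetitively with steady resting potential and input resistance, then fix her window.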